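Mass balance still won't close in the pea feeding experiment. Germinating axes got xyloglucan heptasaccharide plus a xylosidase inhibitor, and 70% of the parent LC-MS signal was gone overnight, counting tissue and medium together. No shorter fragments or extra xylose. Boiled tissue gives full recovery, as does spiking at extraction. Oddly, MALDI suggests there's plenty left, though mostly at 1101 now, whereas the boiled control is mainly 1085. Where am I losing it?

Most likely the axes are converting it to something your LC-MS method isn't looking for. My best bet is oxidation of the reducing glucose to an aldonic acid. That adds 16 Da, moves the sodium adduct from 1085 to 1101 and releases no fragments or xylose. Your controls fit a conversion that needs active tissue. This sugar can accumulate in oxidized form in germinating seeds lacking α-xylosidase, and your inhibitor may have the same effect in pea.

The catch is that the unchanged parent's potassium adduct also appears at 1101, though that alone wouldn't explain the LC-MS loss with full spike recovery. Accurate mass separates them: 1101.333 is the oxidized sodium adduct, and 1101.312 is the parent with potassium. Routine MALDI-TOF won't resolve that pair, but you can respot with a few millimolar sodium acetate. A potassium peak should shift largely to 1085, while the acid will persist and may show a disodium form at 1123.

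If you have full-scan LC-MS data, search the whole run for 1101.333, or preferably 1077.336 in negative mode, which avoids the metal ambiguity. The acid may elute much later or stick on graphitized carbon, so use acidified eluent in any cleanup. Then run MS/MS on 1077. A cross-ring loss of 136 Da (giving 941) instead of the usual 120 places the oxygen on the reducing-end glucose.

To close the balance, measure parent and product in tissue and medium separately over a short time course. The product needs its own standard, which you can make by mild iodine oxidation of the parent. Failing that, hydrolyze live and boiled extracts with TFA and compare total xylose, subtracting unfed controls.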